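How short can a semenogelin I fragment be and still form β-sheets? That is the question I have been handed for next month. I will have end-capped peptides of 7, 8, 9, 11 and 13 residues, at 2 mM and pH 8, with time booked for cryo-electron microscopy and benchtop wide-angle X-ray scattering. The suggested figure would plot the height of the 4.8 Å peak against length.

That plot could put the minimum about three residues too high. My shortest three can form β-sheet fibrils yet show a 6 Å peak with nothing apparent at 4.8 Å.

I need amide I infrared on the same material. After swapping the interfering trifluoroacetate for chloride, I will make each peptide up once in D₂O and run both infrared and scattering that day, with aggregates in the beam. A strong, narrow band near 1620 cm⁻¹ means sheets, though less extended ones can absorb at 1630–1635 cm⁻¹. I will set the minimum length from the infrared.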